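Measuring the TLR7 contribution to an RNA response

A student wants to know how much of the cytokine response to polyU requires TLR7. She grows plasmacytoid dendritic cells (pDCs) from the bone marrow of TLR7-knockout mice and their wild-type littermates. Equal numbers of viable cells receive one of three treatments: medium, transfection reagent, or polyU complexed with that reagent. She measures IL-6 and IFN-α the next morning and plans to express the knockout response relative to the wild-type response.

Her planned comparison is appropriate. A reference group misleads when something added to it has an effect of its own. This can happen when TLR7 is blocked with the oligonucleotide IRS661, because its conventional 15-nucleotide control can stimulate mouse pDCs and make the blockade look larger than it is. Such experiments call for an equimolar scramble of the antagonist, checked on every cytokine with and without agonist.

Here, however, the receptor has been removed genetically. Neither group receives an antagonist or a control oligonucleotide, so that source of distortion is absent and a scramble would serve no purpose.

For each cytokine and each mouse, subtract the reagent-only value from the polyU value. Average these net responses within each genotype, then calculate the fraction lost as 1 − (knockout response / wild-type response). The medium wells show whether the reagent contributes any background. Report IL-6 and IFN-α separately, with confidence intervals that treat the mouse as the unit of replication. A value near one means that nearly all of that response requires TLR7.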